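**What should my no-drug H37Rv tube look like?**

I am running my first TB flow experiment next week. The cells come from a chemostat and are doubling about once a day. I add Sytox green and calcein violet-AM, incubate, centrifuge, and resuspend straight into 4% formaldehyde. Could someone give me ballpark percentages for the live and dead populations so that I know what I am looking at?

**Best answer:** Your cells are actively dividing and meet the dyes before the fixative. That should give around 90–95% calcein-only, with Sytox-only at 5% or less. Don't budget for losing a third of the signal-positive cells, since H37Rv takes up calcein readily and formaldehyde preserves the staining.

Use that stained, drug-free tube to position the green edge of your live gate, enclosing its main cloud completely. Unstained crosshairs may clip it. Readings of 60–70% suggest clipping or old, double-positive cells. These ranges come from a single lab, so confirm them in your medium.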